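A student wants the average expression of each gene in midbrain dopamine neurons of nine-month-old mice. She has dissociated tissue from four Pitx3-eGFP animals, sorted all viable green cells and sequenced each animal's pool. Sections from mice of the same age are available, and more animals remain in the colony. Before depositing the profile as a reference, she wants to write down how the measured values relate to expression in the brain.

The telling detail is that GFP alone decided identity. Pitx3-eGFP labels both classical dopamine neurons and Dat-low neurons, about half of which are non-dopaminergic.

Let t be the Dat-low fraction of labelled cells in tissue. If these cells are recovered with probability a, and the others with probability b, their sorted fraction is

s = at/[at + b(1−t)].

Dividing by 1−s and rearranging gives their relative recovery:

a/b = [s/(1−s)]/[t/(1−t)].

Adult isolation can turn t near a tenth into s of a half or more, implying roughly ninefold better recovery or greater. That magnitude is weakly established, so she must measure both fractions by scoring GFP, TH and Slc6a3 in sorted cells and in sections including the midline.

Assuming equal RNA per cell, a gene expressed at L in Dat-low cells and H in the others reads

M = sL + (1−s)H.

Knowing s still leaves two unknowns, so obtaining H requires a second identity criterion. She can sort again requiring a Dat-Cre-driven red reporter too, or sequence single cells and sum clusters co-expressing Th, Slc18a2 and Slc6a3. To include Th-positive, Dat-low subtypes, she should profile them separately and weight by tissue abundance.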